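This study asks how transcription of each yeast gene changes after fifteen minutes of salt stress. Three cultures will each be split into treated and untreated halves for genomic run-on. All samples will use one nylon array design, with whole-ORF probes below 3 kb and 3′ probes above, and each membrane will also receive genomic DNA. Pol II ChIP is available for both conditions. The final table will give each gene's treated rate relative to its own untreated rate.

The usual first choice is to normalize the membranes and calculate a fold change for every gene, and that is what we will do.

More would be needed to rank different genes by transcription rate. Run-on signal declines with ORF length more sharply than Pol II ChIP, even after genomic DNA division, which makes short genes look too active. Such a ranking calls for subtracting the gap between the two assays' length curves within each probe class. Here, however, each gene is compared with itself. Its length and probe are identical in both samples, so a constant multiplicative bias cancels from the ratio.

The analysis will proceed in this order.

1. We will subtract local background and flag damaged or saturated spots. Genes near background in either condition will be marked as having unreliable ratios.
2. We will divide each run-on value by the genomic DNA value from the same membrane.
3. We will normalize between hybridizations, using the same procedure for both conditions. Unless that scaling preserves total transcription per cell, changes will be described as relative to the overall transcriptional response.
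4. For each gene and culture, we will calculate log2(treated/untreated).
5. We will average the three paired values, test them with a moderated paired analysis, and control the false discovery rate across genes.
6. We will inspect agreement among replicates and report fold changes with confidence intervals.

No length curves will be fitted, and no adjustment will be made at 3 kb, since a fixed probe effect cancels too. The ChIP data can provide a separate check on the direction of the larger responses, bearing in mind that ChIP also counts inactive polymerases.

Reading these ratios as changes in rate assumes that elongation speed is similar in both conditions. Any double-stranded probes will include antisense transcription as well.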